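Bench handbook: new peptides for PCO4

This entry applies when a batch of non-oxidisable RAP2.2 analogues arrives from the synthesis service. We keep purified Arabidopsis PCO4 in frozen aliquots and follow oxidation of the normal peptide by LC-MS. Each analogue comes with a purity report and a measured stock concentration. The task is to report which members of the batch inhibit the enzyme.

1. Put the analogue in the substrate tube for the main screen. Given time alone with PCO4, an unreactive mimic can raise its rate several-fold and disguise inhibition as activation. Vehicle controls cannot cancel an effect that requires the mimic.
2. Set up a second series with the analogue in the enzyme tube. This tests preincubation without letting it decide the hit list.
3. Include vehicle and an unrelated peptide in both series, since even unrelated peptides can lift rates modestly.
4. Hold the tubes for six minutes at 25 °C, then combine them to give 0.1 µM PCO4, 20 µM substrate and 200 µM analogue in our usual iron, ascorbate and TCEP buffer. Equal waiting keeps the series comparable.
5. Quench in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit only linear points, because accelerated reactions run short of substrate early.
6. Divide each rate by its series' vehicle rate. Report main-screen ratios below one beyond control scatter, and confirm by dose-response with simultaneous addition, since changing the order could reverse the answer.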